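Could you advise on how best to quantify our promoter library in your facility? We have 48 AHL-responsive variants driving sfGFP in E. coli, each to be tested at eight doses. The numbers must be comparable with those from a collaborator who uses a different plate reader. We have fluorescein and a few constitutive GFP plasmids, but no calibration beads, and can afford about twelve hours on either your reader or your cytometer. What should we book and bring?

Book the plate reader, as three four-hour slots on different days. Fluorescein and a shared reference strain will make the two readers comparable, whereas calibrated cytometry needs beads. Your 384 conditions plus controls fill five 96-well plates per replicate, so incubate elsewhere and read endpoints.

1. Agree on host, medium, timing and one constitutive reference with your collaborator, ideally sfGFP in the library backbone. Send them that strain, your fluorescein and three variants as a cross-check.
2. Dilute overnights 1:100 into supplemented M9, grow to OD 0.1, and induce for four hours at 37 °C. Use zero and seven doses from 0.1 nM to 10 µM.
3. Bring fifteen black, clear-bottom plates in total, with 200 µL per well. Each needs medium blanks, nonfluorescent cells and the reference in triplicate. Give the reference solvent without AHL at both sites, since in cells carrying LuxR, AHL can repress the usual reference promoter, J23101, and inflate your ratios.
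4. Bring a twofold fluorescein series from 10 µM, in the same buffer at both sites because its brightness depends on pH.
5. Read OD600 and fluorescence near 485/520 nm, fixing the gain so your brightest sample stays on scale.

Subtract backgrounds, then report fluorescein equivalents per OD and the ratio to the reference. The ratio is the safer comparison, since OD differs between readers. Use spare time on the cytometer only if you need to know whether cells respond uniformly.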